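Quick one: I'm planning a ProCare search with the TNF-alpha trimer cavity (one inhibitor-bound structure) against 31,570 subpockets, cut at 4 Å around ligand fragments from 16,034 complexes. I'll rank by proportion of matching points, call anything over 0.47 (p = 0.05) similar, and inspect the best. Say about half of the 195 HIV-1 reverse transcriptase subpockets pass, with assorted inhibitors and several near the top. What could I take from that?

The obvious reading is that the reverse transcriptase inhibitor site, presumably the non-nucleoside pocket, shares local shape and chemistry with the cavity inside the TNF trimer.

What might undo that is the size of the search. At p = 0.05, roughly 1,600 of your 31,570 subpockets could pass by chance, and a protein with 195 entries gets many opportunities to land near the top. If you had only a few good hits, that would be a sufficient explanation. But having more entries raises the expected number of hits without raising the expected fraction. Chance predicts about ten passes for reverse transcriptase, and you would have nearly a hundred, a roughly tenfold enrichment.

Those entries are related views of one protein, so they don't count as 195 independent confirmations. Still, passing half the time with assorted inhibitors means the match survives changes in ligand, fragment boundaries and pocket conformation, which a lucky alignment or one odd structure would not explain. It also makes physical sense, since both sites are buried, hydrophobic and rich in aromatic residues.

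So the straightforward reading holds: you would have a recurring local similarity between those sites and this inhibitor-bound TNF conformation. That makes the corresponding inhibitors and fragments reasonable candidates for binding TNF, though the score doesn't predict affinity. I'd take the best alignments, choose the compounds that fit when transferred into the cavity, and put a few into a direct binding assay.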